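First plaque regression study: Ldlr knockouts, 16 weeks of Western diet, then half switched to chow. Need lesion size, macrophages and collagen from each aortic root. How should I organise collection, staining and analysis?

Build everything around matched serial sections, and include a baseline group killed at 16 weeks. Without it, you can't distinguish regression from slower progression. Randomise within sex, aim for 12 to 15 mice per group, and harvest the rest about four to six weeks after switching. Measure cholesterol at the switch and harvest.

Perfuse with PBS, fix the upper heart overnight in 4% paraformaldehyde, sink it in 30% sucrose and embed in OCT, with the root perpendicular to the cutting face. From the first appearance of the valve leaflets, collect 8 µm sections in rotation across ten slides, giving each slide about six levels 80 µm apart. Paraffin gives better morphology if you can forgo lipid staining.

Use neighbouring slides for H&E (lesion and necrotic core), CD68 (macrophages), picrosirius red (collagen, under polarised light) and Oil Red O. Don't substitute Mac-2 for CD68, because it labels only some plaque macrophages and that share can rise as cholesterol falls, hiding macrophage loss. Freeze the spares. Include every group in each staining run, with an isotype control for CD68.

Analyse blind in QuPath or Fiji with fixed thresholds, averaging levels to give one value per mouse. Report macrophages and collagen as both absolute area and percentage of plaque, and compare groups by ANOVA, including sex if you use both. Expect fewer macrophages and proportionally more collagen, even if lesion size barely changes.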